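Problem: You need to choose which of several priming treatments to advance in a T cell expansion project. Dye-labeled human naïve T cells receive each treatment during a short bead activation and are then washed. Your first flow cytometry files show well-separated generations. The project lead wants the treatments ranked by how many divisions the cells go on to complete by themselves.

Replate the washed cells with IL-2 blockers and a modest dose of IL-2 together. In plain medium, a treatment could win simply by raising IL-2 secretion. With blockers alone, cells die before the plateau is well defined, leaving the ranking to a few late events. Under CD25 blockade, about 30 U/mL IL-2 supports survival while leaving division essentially unchanged, despite exceeding the antibodies' neutralizing capacity about threefold.

1. Prime labeled cells under each treatment for 42 hours, using one anti-CD3/CD28 bead per cell and 100 U/mL IL-2.
2. Take out the beads, wash twice and record a baseline count.
3. Set up the ranking wells in complete medium with 5 µg/mL anti-IL-2 (MQ1-17H12), 1 µg/mL basiliximab and 31.6 U/mL recombinant human IL-2.
4. For every treatment, also plate antibodies-only wells to test the supplement and medium-only wells to expose secreted IL-2.
5. Collect absolute live counts by generation on each of the next four days, and stain samples for Myc.
6. Convert the count N_i in generation i to a cohort number, C_i = N_i/2^i. Follow survival as ΣC_i relative to baseline.
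7. Calculate mean division number as Σ(i × C_i)/ΣC_i, and rank treatments by its maximum over time.

Before accepting the order, confirm that the supplement raises late cohort totals. Mean division number should agree with the antibodies-only wells wherever both hold enough cells, and Myc, which governs how long division lasts, should fall similarly. Extra division means you should lower the IL-2 dose.

The recipe rests on one laboratory's work with naïve cells, so measure the survival benefit in a pilot. Recheck it if a treatment weakens stimulation, or if you change antibodies or use memory cells. Do not assume it works without basiliximab. Avoid ranking survival from supplemented wells alone, since they can conceal differences due to IL-2 production.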